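A hurried reader of RNA profiles from Pitx3-eGFP midbrain cells might decide that dopamine neurons are surprisingly rich in other transmitters' machinery. In fact, the reporter used to sort them also marks non-dopaminergic neurons, which supply much of that signal. Whenever a selecting marker is shared, the named population acquires its companions' properties, and replication repeats the mistake.

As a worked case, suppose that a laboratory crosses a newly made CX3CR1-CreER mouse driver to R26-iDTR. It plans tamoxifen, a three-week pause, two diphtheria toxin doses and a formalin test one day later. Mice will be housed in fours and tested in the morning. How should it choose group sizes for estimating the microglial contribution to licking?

The driver corresponds to the reporter, and lost licking to the pooled RNA. With the established driver, the companions are dorsal root ganglion macrophages, which can promote pain and are killed regardless of the pause. The new driver should be suspected of the same. Larger groups might merely sharpen an inflated estimate.

A second sorting marker can clean up the neurons, but ablation calls for settling the test day before the sample size. In the established line, that is day 3 after the last dose, when ganglion macrophages are back and spinal microglia largely are not. Check this with about six mice per point, before toxin and on days 2, 3 and 4, and size the experiment for the confirmed day. Include staining of the tested animals' cord, ganglia and paw skin, because weaker late licking with normal early licking does not demonstrate microglial specificity.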